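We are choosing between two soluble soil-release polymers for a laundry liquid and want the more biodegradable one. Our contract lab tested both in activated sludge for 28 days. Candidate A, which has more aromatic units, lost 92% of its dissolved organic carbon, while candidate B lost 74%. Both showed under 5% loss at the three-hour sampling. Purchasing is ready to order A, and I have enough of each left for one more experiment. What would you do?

Hold the order, because the ranking could reverse. A may simply shed fragments that bind more strongly to sludge. Those would appear over days or weeks, after the three-hour sampling, and dissolved carbon analysis would count them as degraded.

Spend your remaining material on measuring oxygen consumption and carbon removal together in each bottle. Ask for 100 mg/L washed, pre-aerated sludge solids and 25–40 mg/L polymer carbon, in replicated closed bottles with pressure logging and NaOH absorbers. Include blanks, a reference and toxicity controls. Allow sufficient air for complete polymer oxidation plus sludge respiration, and run for four weeks at a constant 24 °C without light.

Convert the pressure drop to grams of oxygen with 32ΔPV/(8.314T), where V is headspace volume and all inputs are in SI units. Subtract the blank, divide by each dose's theoretical oxygen demand and multiply by 100.

Rank the candidates on that figure, provided the reference reaches 60% by day 14 and replicate relative standard deviation stays within 20%. High removal with uptake well under 60% calls for residue analysis. This procedure has not been ring-tested, and even a pass cannot show that every building block degrades.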